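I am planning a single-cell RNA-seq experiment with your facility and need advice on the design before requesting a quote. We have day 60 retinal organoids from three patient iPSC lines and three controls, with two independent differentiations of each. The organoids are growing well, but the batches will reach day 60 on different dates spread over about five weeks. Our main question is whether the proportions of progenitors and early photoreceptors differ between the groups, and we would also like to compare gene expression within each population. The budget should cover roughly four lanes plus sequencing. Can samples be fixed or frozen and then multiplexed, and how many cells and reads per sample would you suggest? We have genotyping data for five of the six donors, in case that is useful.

Yes, both work. I'd dissociate and fix each batch at day 60, store it at −80°C, and multiplex all twelve samples using 10x Flex. Pool five to ten organoids per sample, keep papain digestion consistent, and bank about a million cells each, piloting on spare organoids first.

Aim for 5,000 to 8,000 cells per sample and 20,000 reads per cell. Flex uses barcodes, so genotypes aren't needed.

If you need transcripts outside its probe set, cryopreserve instead and run two six-donor pools, each across two 3′ lanes, at 30,000 reads per cell. Genotypes identify five donors and the sixth follows by elimination, although thawing can skew proportions.

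Balance patients and controls across dates where possible, and analyse proportions and pseudobulk expression by donor. Three per group will reveal only large differences.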